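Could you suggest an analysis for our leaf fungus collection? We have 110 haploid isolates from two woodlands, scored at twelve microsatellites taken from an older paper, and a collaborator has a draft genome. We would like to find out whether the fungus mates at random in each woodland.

Map your primers onto that genome first, and keep one reliably scored marker wherever products overlap or adjoin. Published markers need not be separate loci. The ten for *Lecanosticta acicola* amount to eight at most, since MD1 encloses MD11 and MD6 overlaps MD10. Such partners are co-inherited, which can push the association index r̄d toward apparent clonality even when mating is random.

Next, rebuild genotypes from the retained markers, clone-correct, and run poppr's `ia` with 999 permutations per woodland. Repeat with the alternative markers to check that your conclusion holds.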